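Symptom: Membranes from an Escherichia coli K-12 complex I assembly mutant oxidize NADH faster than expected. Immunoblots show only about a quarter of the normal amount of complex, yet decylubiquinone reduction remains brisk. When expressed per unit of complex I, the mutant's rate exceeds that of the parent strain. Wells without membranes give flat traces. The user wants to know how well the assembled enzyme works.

Replace NADH with 200 µM deamino-NADH and repeat the assay. E. coli membranes contain NDH2, an alternative dehydrogenase that reduces quinone with NADH but barely uses deamino-NADH. Its contribution varies between preparations and is absent from your blanks. Measure both strains with and without enough piericidin A to inhibit the parent fully, and use the inhibited parent as background. Normalize only rates clearly above that level, because correcting for one-quarter content quadruples background too. Keep this donor if you later purify the complex, unless both donors agree in every preparation.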